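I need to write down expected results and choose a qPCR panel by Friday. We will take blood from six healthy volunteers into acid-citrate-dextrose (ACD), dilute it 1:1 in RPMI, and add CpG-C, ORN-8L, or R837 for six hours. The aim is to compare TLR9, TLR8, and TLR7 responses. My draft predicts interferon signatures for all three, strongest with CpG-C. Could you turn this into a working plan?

Change the prediction first. For CpG-C and ORN-8L, expect mainly IL-1/NF-κB inflammation, and do not count on even a secondary interferon signature. Their reputation for inducing interferon comes from isolated mononuclear cells (PBMCs) and can mislead in six-hour ACD blood. An interferon-only panel could make both look inactive.

1. Sort the agonists by chemistry. CpG-C and ORN-8L are oligonucleotides. R837 is a small molecule and should induce interferon under your conditions, so keep that prediction.

2. Put both programs on the panel. Use IFIT1, ISG15, MX1, and RSAD2 for interferon. General pathway knowledge suggests IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation.

3. Give each donor an unstimulated well, an R848 well to test interferon production, and a recombinant IFN-α well to test responsiveness. R848, another small molecule, should induce inflammation as well.

4. Run a pilot in which you titrate both oligonucleotides in blood and PBMCs from the same people. The evidence is limited and other labs' results are mixed, so you need to check the prediction in your own hands.

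5. Score the two sets separately. Divide the number of genes induced at least twofold over that donor's unstimulated well by the number in the set, and multiply by 100.

6. Read the controls before blaming a reagent. If they work in blood and an oligonucleotide induces interferon only in PBMCs, suspect the matrix. Flow cytometry for B-cell activation provides another check on CpG-C, since that response can persist in blood.

7. Exclude endotoxin before crediting the inflammation to either oligonucleotide. Even with clean stocks, you will not have shown that it depends on TLR8 or TLR9.

If TLR9-driven interferon is essential, use PBMCs unless your pilot demonstrates it in blood. Plasma may alter how oligonucleotides behave, but that is unproven. A different anticoagulant, dose, delivery reagent, or incubation time needs its own pilot.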